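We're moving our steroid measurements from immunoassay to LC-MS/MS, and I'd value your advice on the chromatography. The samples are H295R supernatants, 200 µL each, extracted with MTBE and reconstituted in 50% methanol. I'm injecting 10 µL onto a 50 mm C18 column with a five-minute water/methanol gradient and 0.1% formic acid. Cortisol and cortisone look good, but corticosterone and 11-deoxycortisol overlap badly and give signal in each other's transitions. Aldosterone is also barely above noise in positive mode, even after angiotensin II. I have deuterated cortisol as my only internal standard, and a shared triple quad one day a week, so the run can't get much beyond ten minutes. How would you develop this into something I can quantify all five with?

Corticosterone and 11-deoxycortisol are isomers with shared fragments, so they need baseline separation.

1. Try 40 to 65% methanol over six minutes at 0.4 mL/min (assuming 2.1 mm bore), leaving four for washing and re-equilibration. If they still overlap, use a 100 mm biphenyl column.
2. Run aldosterone in negative mode, m/z 359 to 189, with polarity switching. Replace formic acid with 0.2 mM ammonium fluoride, and check separation from its isomer cortisone.
3. Reconstitute in 50 µL of 30% methanol. If aldosterone remains weak, extract more medium with ethyl acetate, as H295R output is often low.
4. Buy labelled standards for the other four, aldosterone first, and add them before extraction.
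5. Calibrate in extracted medium, checking blanks, recovery and precision.

Spend your first instrument day on standards, injecting each isomer separately.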